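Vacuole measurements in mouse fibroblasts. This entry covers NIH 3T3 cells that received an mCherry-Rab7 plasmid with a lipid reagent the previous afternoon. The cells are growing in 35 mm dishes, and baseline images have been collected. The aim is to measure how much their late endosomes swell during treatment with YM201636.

Swelling reflects dissolved drug, and YM201636 can precipitate with leftover transfection reagent.

1. Wash every dish, including controls, at least three times with 2 mL of warm complete medium, because one exchange leaves residue.
2. Add drug diluted in fresh medium, which carries no reagent.
3. Look for crystals and compare swelling in mock-transfected and untransfected fibroblasts, since even a reduced dose can produce vacuoles.
4. If crystals appear or mock-transfected cells respond less, repeat with extra washes before increasing the dose. Three is a precaution based on bench observation.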